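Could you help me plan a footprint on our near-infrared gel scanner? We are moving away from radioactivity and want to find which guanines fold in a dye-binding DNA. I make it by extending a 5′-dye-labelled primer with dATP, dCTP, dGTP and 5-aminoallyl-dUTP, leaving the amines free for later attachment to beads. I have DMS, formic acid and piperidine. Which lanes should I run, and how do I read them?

The aminoallyl-dUTP in your extension mix changes how the gel must be read. Unlike thymine, the incorporated residue (X) gives cleavage bands in both chemistries. Your ladder will be A+G+X and your DMS pattern G+X, regardless of detection method. Conventional counting would drift further toward the 3′ end at every X.

1. Anneal matched portions in 50 mM LiCl and 50 mM KCl.
2. Apply about 1% DMS for two minutes at room temperature, keeping most strands uncut. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. Check that your dye tolerates this.
3. Load alongside untreated DNA, a piperidine-only sample, and a formic acid ladder of the same modified strand.
4. Number outward from a recognisable cluster, marking every X from your sequence.
5. Report 1 − (KCl signal / LiCl signal) only for G, using background-corrected fractions of lane totals.

This behaviour is sparsely documented, and its strength is unknown. A copy made with dTTP lets you check it, whereas a blank piperidine-only lane cannot exclude it.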